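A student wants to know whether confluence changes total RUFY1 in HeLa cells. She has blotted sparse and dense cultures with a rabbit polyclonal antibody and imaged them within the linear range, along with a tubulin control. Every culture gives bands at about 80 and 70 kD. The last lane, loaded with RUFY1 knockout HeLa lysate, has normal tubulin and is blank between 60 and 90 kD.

The calculation follows from what contributes to each band. After background subtraction, the two boxes hold long isoform L, short isoform R, and any unrelated protein N that the antibody binds. Their sum is L + R + N.

Suppose RUFY1 changes by a factor t while N stays constant. The ratio of dense to sparse cultures becomes [t(L + R) + N] / (L + R + N). Writing f for N's share of the control signal gives:

Observed fold change = (1 − f) × t + f

Summing therefore understates changes whenever f is appreciable. That happens in HeLa with Santa Cruz sc-398740, whose 70 kD band survives knockdown and must be excluded.

Here, both bands are missing from a properly loaded knockout lane probed with the student's own antibody. Thus f is effectively zero, and the ordinary sum gives t.

She should calculate area × (band mean − background mean) for each band, add the two, and divide by tubulin. Dividing each result by the sparse cultures' mean gives the fold change in total RUFY1.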